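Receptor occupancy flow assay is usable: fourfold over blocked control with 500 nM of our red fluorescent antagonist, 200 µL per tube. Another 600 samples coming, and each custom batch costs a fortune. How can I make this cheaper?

Cut the staining volume first. Going from 200 to 50 µL at the same 500 nM takes your 600 samples from 60 nmol of probe to 15 nmol, before controls and overage. Use a 96-well V-bottom plate with about 100,000 to 500,000 cells per well, and remove the supernatant consistently, since leftover buffer now dilutes the probe more. Depletion is unlikely, as 500,000 cells with 100,000 receptors each would bind under 1% of it.

Then look for further savings.

- Titrate the probe in twofold steps from 500 down to about 8 nM, with a blocked control at each. Take the lowest concentration on the specific binding plateau. If 125 nM works in 50 µL, you need under 4 nmol, and your fourfold window may improve as background falls.

- Trim duplicate controls. For a uniform cell line, a few blocked wells per plate will do, but keep matched blocks for individual donors or animals. Use unlabeled antagonist left over from the synthesis as the blocker if you have it.

- Reduce waste. Freeze single-use aliquots in low-binding tubes away from light, dilute into buffer with 0.1 to 0.5% BSA, and make only 10% extra master mix.

- If you still need more, order one batch for the whole study with about 30% spare. Much of the price is usually setup and purification, and you avoid bridging lots.

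Before switching, compare the old and new conditions on samples with zero, roughly half and full occupancy, keeping time and temperature fixed. The middle sample matters most, because changing the probe concentration can change how much drug it displaces. I'd accept the new format if occupancy agrees within your usual replicate error and the window stays near fourfold.

If lower concentrations lose too much signal, stay at 500 nM and take the 75% saving from volume alone. For whole blood, scale blood and reagents down together and check that you still collect enough target events.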